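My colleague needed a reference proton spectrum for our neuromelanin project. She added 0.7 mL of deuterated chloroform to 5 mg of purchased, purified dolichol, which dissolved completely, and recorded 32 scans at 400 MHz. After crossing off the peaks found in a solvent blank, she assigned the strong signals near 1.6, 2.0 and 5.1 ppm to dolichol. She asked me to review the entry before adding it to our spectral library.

A single spectrum and a blank can mislead when the liquid holds only a small part of the sample. That happens with washed neuromelanin in DMSO, where roughly 95% stays solid and readily soluble traces become conspicuous beside the little pigment that dissolves. Assignments then have to wait for repeated extraction of the pellet and a diffusion measurement.

Here, a purified compound went entirely into solution. The tube has the same composition as the material she weighed, so a trace impurity remains a trace and cannot account for the strongest peaks. There is also no pellet to extract again. The blank is an appropriate check for what the solvent contributed.

Her assignments are the expected ones, with methyl protons near 1.6 ppm, allylic methylene protons near 2.0 ppm and olefinic protons near 5.1 ppm. Milligrams of dissolved material give ample signal in a short acquisition without water suppression.

I approved the entry as it stood. She can file it with the solvent, temperature and field strength, as for any other standard.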